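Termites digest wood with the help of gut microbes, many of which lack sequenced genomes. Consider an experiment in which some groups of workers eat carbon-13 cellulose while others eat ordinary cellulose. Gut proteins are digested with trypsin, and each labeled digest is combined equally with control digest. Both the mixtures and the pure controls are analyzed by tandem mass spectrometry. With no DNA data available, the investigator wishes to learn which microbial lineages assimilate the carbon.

The spectra can supply their own database, provided that entry to it is tightly restricted. Sequence the controls de novo with Casanovo, pool the results, and retain scores above 0.99. Search these as uncleaved peptides at a 1% false discovery rate before quantifying the label.

Retaining everything seems more sensitive, but a search awards each spectrum to one winner. A prediction with two residues transposed has the correct mass and may fit slightly better than the genuine peptide. It easily outscores decoys, yet points to the wrong lineage or none. Rejecting it afterward merely leaves the spectrum empty. Excluding it beforehand lets the genuine peptide win, and such recoveries can outnumber the good predictions sacrificed.

Experience with this threshold is confined to defined or enriched communities, and a termite gut is more diverse. Perform a fresh search at each of several thresholds, and select the one that maximizes labeled peptides seen in at least two samples and matching credible reference proteins. Report a lineage only when three replicated peptides support it.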